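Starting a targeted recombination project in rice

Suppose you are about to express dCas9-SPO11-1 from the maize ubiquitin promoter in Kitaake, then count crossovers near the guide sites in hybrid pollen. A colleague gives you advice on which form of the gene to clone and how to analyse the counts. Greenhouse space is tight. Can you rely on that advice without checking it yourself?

No. Follow the advice to clone genomic DNA and subtract background, but verify rescue and background locally, because labs get differing results. In this system, the genomic fusion restores fertility to spo11-1 mutants and the cDNA fusion does not. Short-interval typing can also yield as many false recombinants as true ones.

1. Keep the introns. They may supply necessary splice forms, although that explanation is unproven.
2. Score homozygous nulls beside dCas9-only controls, expecting roughly 90% seed set with rescue. Look for full-length protein in anthers, since released SPO11-1 could also restore fertility.
3. Screen many hybrid transformants for protein, individual guides and target binding. Fertility doesn't establish stimulation, and perhaps one line in a hundred will pass.
4. Include mixed parental pollen in every run. It contains no real recombinants, so it reveals that run's background.
5. Calculate (test − background)/(wild type − background), because raw ratios understate increases.

Reserve greenhouse space for the nulls and both parents, and start cloning the genomic sequence.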